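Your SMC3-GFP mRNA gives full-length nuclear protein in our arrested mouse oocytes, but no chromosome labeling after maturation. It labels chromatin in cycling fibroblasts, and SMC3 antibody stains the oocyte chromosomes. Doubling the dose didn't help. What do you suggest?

Most likely the protein is fine but arrives too late. The cohesin holding oocyte chromosomes together is loaded around premeiotic S phase in the fetus, with little or no replacement afterward. The antibody sees that old pool, whereas cycling fibroblasts reload cohesin every cycle. More RNA won't change this.

1. Check first whether soluble GFP is hiding a weak signal. Make metaphase I spreads and stain for GFP and SMC3, with uninjected controls. If GFP appears along the chromosome axes, lower the dose for live imaging.

2. If only SMC3 stains, late expression is the best explanation. To see cohesive cohesin live, use a knock-in or transgene expressed in fetal germ cells, preferably tagged REC8. For fixed measurements, use your antibody or one against REC8.

3. Less likely, the fusion lacks free partners or pairs poorly with meiotic subunits. Coinjecting SMC1B and REC8 RNAs is worth one attempt only if new loading is your question, and binding alone wouldn't demonstrate cohesion.

If you simply need to follow chromosomes, inject H2B-mCherry RNA at roughly 50 to 100 ng/µl and allow two to three hours before releasing the arrest. To test cohesin function, try acute depletion of the endogenous protein by Trim-Away, with an antibody validated for it.

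I'd do the spreads next, using the lower of your two doses.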